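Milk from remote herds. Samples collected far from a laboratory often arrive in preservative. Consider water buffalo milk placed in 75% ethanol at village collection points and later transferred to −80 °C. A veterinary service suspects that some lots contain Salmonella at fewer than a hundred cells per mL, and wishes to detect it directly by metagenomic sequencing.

Total extracts contain so much buffalo DNA that rare bacteria may go unread. Host depletion is the better first choice, and it can succeed despite the ethanol. Collect the pellet from 4 mL at 16,000 × g, aspirate thoroughly, add 200 µL of PBS, and perform HostZERO depletion followed by bead beating.

Tolerance of ethanol has little documentation across species, so validate each target using milk spiked before preservation. Its reads per million should exceed those in both an undepleted portion and unspiked milk. Always sequence reagent blanks, since kit DNA can masquerade as enriched Pseudomonadaceae.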